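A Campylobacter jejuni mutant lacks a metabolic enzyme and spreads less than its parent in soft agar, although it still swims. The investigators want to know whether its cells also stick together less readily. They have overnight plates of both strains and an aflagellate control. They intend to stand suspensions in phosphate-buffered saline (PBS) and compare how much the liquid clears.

A quick comparison in PBS could score this mutant as normal even if many of its cells lack flagella. The reason lies in how the reading arises.

Flagella help cells clump, clumps sink, and the optical density (OD) at the top falls. Since OD roughly tracks the cells still suspended, the share lost is:

Percent autoagglutination = 100 × (initial OD − later OD) / initial OD.

That number depends on the liquid and the elapsed time as well as the cells. A partly flagellated population can clear like its parent in PBS or plain Mueller-Hinton (MH) broth, yet lag in MH broth with 0.002% Tween-20. The detergent may weaken adhesion enough to expose different rates, though this is untested. Clearing also has a ceiling, so a slow strain can catch up. The procedure follows from these points.

1. Harvest overnight MH agar growth into MH broth. Include the parent, the aflagellate control and ideally three independent mutant clones, since phase variation can alter any one clone.
2. Prepare triplicate glass tubes holding 5 mL at OD600 1.0, each with 10 µL of 1% Tween-20.
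3. Immediately remove the top 1 mL and read it against the same medium.
4. Leave the rest undisturbed in air at room temperature.
5. Read the top 1 mL at 24 hours, the primary endpoint, and at 48 hours, then apply the formula.

A partial defect falls between the controls, and a closing gap suggests slower agglutination.

Support for this recipe is narrow, so pilot PBS and plain broth alongside it. If both strains clear by 24 hours, read separate tubes earlier. Then fix the conditions, repeat with fresh cultures and report every medium. Confirm by complementation, flagellar counts under the electron microscope and swimming in 0.4% MH agar.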